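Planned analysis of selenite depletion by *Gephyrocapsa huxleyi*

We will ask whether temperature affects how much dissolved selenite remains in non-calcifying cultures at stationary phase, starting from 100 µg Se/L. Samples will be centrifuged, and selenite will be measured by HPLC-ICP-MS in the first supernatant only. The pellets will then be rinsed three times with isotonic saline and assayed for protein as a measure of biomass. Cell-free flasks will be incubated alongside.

Rinsing becomes a concern when selenite is measured in an extract of the cells. In that setting, this alga yields more selenite after ordinary saline than after three centrifugal washes containing 25 mm phosphate (25 mmol/L), and a claim about its internal selenite calls for reporting both preparations.

Here, the selenium sample is the spent medium, drawn off before any rinse touches the pellet. Nothing that a later wash removes or leaves behind can alter that sample. The pellet contributes only a protein value, so there is no reason to change its treatment.

For each temperature, we will subtract the selenite concentration in the culture supernatant from that in the matching cell-free flasks. Multiplying by sample volume and dividing by pellet protein will give depletion per unit biomass. We will describe this as net loss of selenite from solution and compare it across temperatures, treating each flask as one replicate. The pellets will receive the three ordinary saline rinses as scheduled.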